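Dear colleague,

A fly geneticist naturally assumes that sperm separate properly if the males are fertile and the actin cones that divide each bundle move normally. Yet cones can travel without enclosing the sperm in membrane, while the successful bundles maintain fertility. Electron microscopy exposes the failures.

A microbiologist can be similarly reassured when bacterial numbers recover in antibiotic-treated mice fed donor faeces. Numbers rebound even without donors, and before the intended community is established. Each has trusted a sign that success and failure can both produce. Now consider your proposal.

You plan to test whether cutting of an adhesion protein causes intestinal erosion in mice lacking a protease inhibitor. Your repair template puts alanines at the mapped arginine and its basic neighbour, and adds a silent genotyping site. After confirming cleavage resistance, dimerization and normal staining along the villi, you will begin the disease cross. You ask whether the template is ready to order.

Your checks, too, could read the same whether or not the final task is accomplished, because getting into position is only a prerequisite. Protein along the villi is like cones on the move or a gut full of bacteria. It leaves open whether the epithelium will hold. If it doesn't, your allele will recreate the erosion, and you may abandon a correct hypothesis.

With this protein, the double alanine change can be about as harmful as deletion. We cannot yet say whether it spoils the structure or suppresses needed cleavage too thoroughly.

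Please redraw the template with glutamine at the mapped P1 arginine and the neighbour untouched. That should remove over nine-tenths of the excess cutting, which you can verify in tissue on the disease background. Budget for wild-type, substrate-null and protease-null comparisons of survival, histology and permeability. If your homozygotes are clearly unlike the substrate null, test rescue at about five days, while their own histology is still normal.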